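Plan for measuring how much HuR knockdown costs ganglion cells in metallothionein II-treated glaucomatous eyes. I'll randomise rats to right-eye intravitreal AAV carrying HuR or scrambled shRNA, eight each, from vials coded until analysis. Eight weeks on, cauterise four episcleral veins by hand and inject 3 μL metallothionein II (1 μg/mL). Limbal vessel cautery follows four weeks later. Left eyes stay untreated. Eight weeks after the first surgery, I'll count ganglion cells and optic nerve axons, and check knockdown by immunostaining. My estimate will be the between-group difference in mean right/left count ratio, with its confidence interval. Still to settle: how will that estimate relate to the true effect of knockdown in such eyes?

If this gave you a wrong answer despite good knockdown staining and healthy left eyes, I would look first at the cautery. Hand surgery produces variable pressure elevation, and neither check can see that. The left eye corrects for an animal's starting cell number, but says nothing about the insult to its right eye. However, you randomise and operate with the vials coded, so there is no evident route for harsher surgery to favour one group systematically. It adds scatter, which your interval reflects. As a rough illustration, a between-rat standard deviation of 0.15 in the ratio gives a 95% interval of about ±0.16 with eight per group. Tonometry would help explain an odd result, although adjusting for pressure could remove part of the effect if knockdown influences it.

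I would look next at the eight weeks before surgery, when knockdown may already cost some ganglion cells. That loss could be appreciable, but it is a real consequence of knockdown and belongs in the total. It would mislead only if you described the whole difference as lost metallothionein protection or increased sensitivity to pressure. Those claims need groups without metallothionein or without cautery.

Finally, one-sided injury can provoke responses in the fellow eye. To distort your comparison, these would have to kill a sizeable share of left-eye cells, and do so unequally between vectors. That is unlikely with local AAV delivery, and the raw left-eye counts will let you check.

Your estimate should therefore be approximately unbiased for the total effect of this knockdown vector against scrambled vector in cauterised, metallothionein-treated eyes. It may land above or below the truth by chance, with no predictable direction, and a modest effect could be missed. Report it as the effect of the partial knockdown achieved over sixteen weeks, with the confidence interval as planned.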